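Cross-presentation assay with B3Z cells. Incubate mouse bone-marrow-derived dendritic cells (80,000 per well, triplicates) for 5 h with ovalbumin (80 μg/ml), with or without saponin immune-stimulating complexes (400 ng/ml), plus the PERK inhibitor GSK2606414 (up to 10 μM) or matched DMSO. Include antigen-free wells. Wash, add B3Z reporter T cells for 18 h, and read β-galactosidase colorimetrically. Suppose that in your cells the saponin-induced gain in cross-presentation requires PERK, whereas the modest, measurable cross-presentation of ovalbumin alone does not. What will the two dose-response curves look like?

During the first hour, a dendritic cell takes ovalbumin into endosomes, where most is degraded and only a little yields SIINFEKL for loading onto H-2Kb. With saponin complexes present, more antigen escapes to the cytosol, and additional peptide-MHC complexes reach the surface over the following hours. GSK2606414 enters quickly, so PERK is inhibited while this extra presentation would be developing.

The cell might instead be dying or losing surface MHC-I, which would also lower the signal. At 10 μM the compound can inhibit other kinases, but the exposure lasts only five hours, and erasing the saponin gain this way would require a substantial loss of cells or presenting capacity. That is unlikely, and it would also depress the measurable response to ovalbumin alone. Pulsing treated cells with a subsaturating dose of SIINFEKL would reveal any such effect.

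After washing, the cell remains alive for 18 hours, and PERK can recover as the reversible inhibitor leaves. However, free antigen and saponin have also gone, and much of the internalized ovalbumin has already entered degradation. Late processing could leave some residual gain, but is unlikely to replace five hours of enhanced loading. The same wash means that the B3Z cells encounter little inhibitor.

The saponin curve should therefore start well above the ovalbumin-only curve and fall with increasing inhibitor, levelling off at or somewhat above the ovalbumin-only signal if inhibition is complete. The ovalbumin-only curve should stay low and approximately flat. The two will converge at higher doses, with both remaining above the antigen-free background.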